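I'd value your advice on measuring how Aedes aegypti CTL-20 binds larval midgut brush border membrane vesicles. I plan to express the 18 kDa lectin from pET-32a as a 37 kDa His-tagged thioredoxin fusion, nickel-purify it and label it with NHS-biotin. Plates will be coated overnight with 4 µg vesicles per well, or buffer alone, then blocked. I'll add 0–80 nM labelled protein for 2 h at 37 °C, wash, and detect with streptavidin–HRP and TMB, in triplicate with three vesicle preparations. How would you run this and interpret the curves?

Assuming 100 µl per well, 80 nM supplies 8 pmol of fusion. A 100 kDa receptor making up 1% of the coating would provide at most roughly 0.4 pmol of sites. Depletion should therefore matter mainly at a few nanomolar or below, although abundant glycan sites could extend that range. Unchanged half-saturation with half the coating would exclude it.

The tag makes up half the protein, and buffer-coated wells cannot reveal its binding to vesicles. However, thioredoxin is soluble and generally not sticky, so weak adsorption at these concentrations should give a shallow, nearly linear background. Mimicking a saturating curve would require unexpectedly tight binding. Similarly biotinylated empty-vector protein at matching molarities checks this directly.

The assay should work when run in Tris-buffered saline with about 1–2 mM calcium, using biotin-free BSA as blocker and keeping TMB development linear. Subtract the uncoated-well and zero-protein backgrounds, compare with the tag curve, and fit each vesicle preparation separately. Saturable binding above the tag, reduced by excess unlabelled lectin, supports specific CTL-20 binding. Report half-saturation as an apparent Kd, because washing disturbs equilibrium. If no plateau appears by 80 nM, extend the range before quoting a value.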